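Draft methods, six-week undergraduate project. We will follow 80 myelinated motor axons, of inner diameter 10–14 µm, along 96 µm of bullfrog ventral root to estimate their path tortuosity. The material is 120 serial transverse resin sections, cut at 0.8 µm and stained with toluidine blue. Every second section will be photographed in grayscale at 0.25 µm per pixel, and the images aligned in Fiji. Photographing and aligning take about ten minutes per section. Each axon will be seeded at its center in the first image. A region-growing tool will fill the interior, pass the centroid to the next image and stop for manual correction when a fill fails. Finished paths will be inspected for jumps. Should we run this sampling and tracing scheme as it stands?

The main choice is the spacing between images. Wide spacing saves labor but risks losing axons and cutting across bends, while close spacing adds work and lets positional jitter masquerade as path length. Every second section gives a 1.6 µm step, against an axon radius of 5 to 7 µm. A centroid would miss its own axon in the next image only after a sideways shift of about three times the step or more, which is implausible for nearly longitudinal root fibers in aligned images. Axons this thick should also bend over tens of micrometers, so 60 images will sample their curves well. Using all 120 would raise the work from ten hours to twenty for little gain.

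Coarser pixels would blur the myelin and let fills leak, while finer ones would shrink the field. At 0.25 µm, each interior spans 40 to 56 pixels, and a typical sheath of 1 to 2 µm spans four to eight. Toluidine blue separates dark myelin from pale axoplasm by intensity, so grayscale loses nothing important. Nodes, clefts or damaged sections may defeat some fills, but manual correction and the final inspection already cover those failures.

Alignment can err in either direction. Too little leaves jitter that lengthens paths, while flexible warping can straighten real bends. Even rigid registration can remove movement shared by the whole bundle, so the result describes tortuosity within the aligned root. Centroids averaged over more than a thousand pixels should be stable, and residual alignment error would weigh more heavily with shorter steps, which again favors skipping sections.

The scheme can be run as it stands, with high confidence in both the sampling and the tracing. Choose rigid registration in Fiji so that alignment does not warp away the bends being measured.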